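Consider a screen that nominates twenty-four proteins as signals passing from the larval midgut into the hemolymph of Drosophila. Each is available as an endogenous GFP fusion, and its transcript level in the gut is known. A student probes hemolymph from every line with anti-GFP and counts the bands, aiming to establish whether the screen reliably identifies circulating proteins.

The count needs a benchmark, because tag interference, cleavage and background may conceal half or more of genuine circulating proteins. This proportion is uncertain and must be measured locally. The student should identically blot at least five established hemolymph proteins, similarly tagged and matched in abundance, size and processing. The fraction detected, s, estimates sensitivity, and 1 − s estimates the false-negative rate. Confirmations are then judged against 24 × s. If s were one half, twelve would be compatible with a perfect screen. Undetected candidates remain unresolved, since even plentiful transcript does not guarantee a band.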